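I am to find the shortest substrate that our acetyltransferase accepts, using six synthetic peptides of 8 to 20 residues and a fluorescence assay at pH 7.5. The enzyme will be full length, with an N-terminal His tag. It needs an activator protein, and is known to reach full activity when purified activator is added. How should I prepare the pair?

A deletion series with a partner-dependent enzyme makes me pause. Proteins made away from their companions can lose their working shape, and the resulting inactivity gets blamed on whatever was deleted. A shortened enzyme can even bind its partner and stay dead unless the two are co-expressed, probably because it needs protection as it is made.

That requires an enzyme construct that fails to recover on mixing. Here only the substrates get shorter. Every well receives the same intact enzyme, which does recover, so differences between peptides cannot come from its assembly.

I'll purify the two proteins separately and mix them as usual. I'll add activator until the rate plateaus, dispense one master mix, and compare initial rates across a concentration series of each peptide.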